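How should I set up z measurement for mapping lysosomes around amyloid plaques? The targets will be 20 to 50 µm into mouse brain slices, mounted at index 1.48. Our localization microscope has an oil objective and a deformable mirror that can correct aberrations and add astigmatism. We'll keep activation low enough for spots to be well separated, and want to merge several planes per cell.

Best answer: Overlapping emitters are the familiar hazard in crowded structures, but your low activation covers that. The harder part is needing one height scale across a long span of depths. A method that reads height from spot shape loses sensitivity as distortion accumulates, and partial correction leaves some of that loss in place.

Your small mismatch with the oil produces higher-order spherical aberration that outlasts correction. If you simply copy an amplitude that works at the coverslip, deep spots will be too round, lysosomes will flatten, and planes may not join.

Make the astigmatism grow with depth so that the calibration stays constant. First record wx − wy against z near the coverslip. Simulate the point spread function, preferably vectorially, over 20 to 50 µm. Refocus, subtract only your mirror's corrected modes, and fit trial amplitudes with your own software, keeping the best match for each depth. At each cell, measure depth, pre-correct spherical aberration, optimize on blinking molecules and add the tabulated amplitude. Record overlapping planes, correct drift and focal shift, and check that shared lysosomes coincide when you merge them.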